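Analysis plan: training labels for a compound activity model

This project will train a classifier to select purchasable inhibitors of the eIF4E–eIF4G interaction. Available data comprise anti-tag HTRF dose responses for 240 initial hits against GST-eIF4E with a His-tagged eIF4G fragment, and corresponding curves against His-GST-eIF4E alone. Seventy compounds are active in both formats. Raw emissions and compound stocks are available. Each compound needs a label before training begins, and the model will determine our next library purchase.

The usual first choice would be to label all seventy dual actives as artefacts. That could train the model to avoid real eIF4E ligands, because the second assay still contains eIF4E. Binding might alter signal passing between GST-dimerised molecules. Although that mechanism is unproven, these data alone cannot support an artefact label. The seventy will remain in the collection, marked unresolved and withheld from training, until a tag-only control has been run.

**Control matching.** We will titrate His-GST-eIF4E to the primary signal level and use His-GST at an equal concentration. Buffer and antibodies will be identical.

**Measurement.** Every hit will be titrated in all three formats. We will compute R = 10,000 × (665 nm emission / 620 nm emission) and express inhibition as 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Donor readings will be reviewed for optical effects.

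**Initial labels.** Compounds inhibiting His-GST near their primary potency will be labelled interference. Those inactive in both controls will be retained with an unknown site. Those inhibiting His-GST-eIF4E while sparing His-GST will be retained as candidate eIF4E binders, even when their primary and dual-tagged EC50s coincide.

**Binding.** Candidates will undergo thermophoresis or SPR with GST-free eIF4E, together with hits inactive in both controls. Counter-screen EC50s will not be entered as affinities.

**Function.** We will assess the native complex by eIF4G co-immunoprecipitation normalised to recovered eIF4E, then measure cap-dependent translation in cells. Binding, disruption and cellular activity will be recorded separately, since one does not guarantee the next.

**Training.** The control pattern alone will not earn a confirmed positive label. Support for it is sparse, and aggregation or denaturation of eIF4E could generate it. We will report the fraction of candidates that bind directly, to check its value in this system, and base positive labels on the follow-up results.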